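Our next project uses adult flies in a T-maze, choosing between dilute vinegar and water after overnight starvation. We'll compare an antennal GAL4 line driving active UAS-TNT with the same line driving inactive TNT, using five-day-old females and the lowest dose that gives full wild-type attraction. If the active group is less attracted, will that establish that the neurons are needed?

Your control replaces the working transgene with a different one, so no group shows what the working version does when left undriven. An inherited tool can have effects outside its intended target, and in such a design they are indistinguishable from effects within it.

If your active stock smells vinegar poorly in its own right, you would exaggerate the antennal neurons' role, or invent one. There is reason to suspect this. In larvae, the active UAS-TNT strain can apparently reduce attraction to propionic acid without a driver, despite backcrossing and at a dose that saturates the wild-type response. The cause is unproven, and the evidence covers one odor and assay, so adults may or may not be affected.

Don't rely on inactive TNT alone. Cross each TNT line to the background strain, and put those flies and your existing control through a vinegar dilution series. If the stock is harmless at your dose, all three should match, and you can keep it. Otherwise, choose the lowest dose at which they respond well and similarly. Then test all four genotypes together, and require the silenced flies to differ from both undriven active TNT and driven inactive TNT.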